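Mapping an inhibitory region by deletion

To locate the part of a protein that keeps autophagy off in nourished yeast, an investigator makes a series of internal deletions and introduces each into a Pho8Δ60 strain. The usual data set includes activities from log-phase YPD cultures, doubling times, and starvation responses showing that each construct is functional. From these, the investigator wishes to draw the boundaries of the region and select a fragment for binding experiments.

Most people would begin by marking every deletion with wild-type activity as dispensable for inhibition. That can erase the very region being sought. Growth continually dilutes activated Pho8Δ60, leaving a signal above background of about flux × doubling time / ln 2. In YPD this amounts to some two hours of flux, so a moderately active construct may look normal. Similar doubling times leave the difference just as small, and starvation responses come from cells that have nearly stopped dividing.

Classify the constructs under arrest before drawing the map.

1. Maintain at least three cultures of each strain, including the full-length control, in log phase overnight at 30 °C. Include synthetic medium, where growth is slower and the procedure is best supported.
2. Dilute to OD600 0.3, withdraw an initial sample, and divide into three portions.
3. To the first, add freshly made 2 M hydroxyurea in the same medium, one volume per nine of culture. This is the decisive step, because 200 mM holds cells in S phase and allows signal to accumulate. Rapamycin is unsuitable because it is itself an inducer.
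4. Give the second plain medium and dilute it as needed to sustain log growth. Deprive the third of nitrogen for four hours.
5. Take 15–20 OD units from the first two at four and eight hours, recording OD to verify slowing.
6. Compare protein-normalized activities among arrested strains. A deletion that rises over time is a candidate for lost inhibition, provided the control stays level. A rising control signals drug stress.
7. Establish that TORC1 is active by blotting Sch9 phospho-Thr737 beside starved samples.
8. Verify that the increase needs Atg17 but not Atg19. A need for Atg11 does not establish selectivity. Examine untreated pep4Δ derivatives by electron microscopy for autophagic bodies.

Draw the boundaries from confirmed positives, and leave any negative tested only during growth unassigned. Experience extends to just one hyperactive Atg13 allele, and dilution remains the probable explanation. Since arrested cells continue to enlarge, the values should not be reported as absolute fluxes.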